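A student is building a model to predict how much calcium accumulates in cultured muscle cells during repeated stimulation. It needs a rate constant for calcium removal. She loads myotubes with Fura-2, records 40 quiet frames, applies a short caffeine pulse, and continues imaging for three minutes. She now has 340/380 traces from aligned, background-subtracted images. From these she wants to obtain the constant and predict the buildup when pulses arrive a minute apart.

Most people would first subtract the resting ratio and fit the decay.

Question 1. Why might that spoil her prediction?

Answer. The two fluorescence signals can fade unequally, making the ratio drift. Downward drift exaggerates the removal rate, so she would predict too little buildup. Upward drift would make her predict too much.

Question 2. How should she obtain the constant?

Answer. She should fit D(t) = a·exp(−bt), with either sign of b, to the cell-averaged ratio before caffeine. The final frames stay out because they may hold the very residual calcium she wants to model. She then extrapolates D, multiplies each trace by D(0)/D(t), and subtracts its corrected resting mean, excluding points beyond two standard deviations. Fitting A·exp[−(t − tp)/τ] from the peak A at time tp gives the rate constant 1/τ.

Question 3. How can she judge whether to trust it?

Answer. She should inspect the residuals and check that corrected baselines and any unresponsive cells are flat. Rerunning the prediction across the uncertainty in b shows how much it depends on the extrapolation.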